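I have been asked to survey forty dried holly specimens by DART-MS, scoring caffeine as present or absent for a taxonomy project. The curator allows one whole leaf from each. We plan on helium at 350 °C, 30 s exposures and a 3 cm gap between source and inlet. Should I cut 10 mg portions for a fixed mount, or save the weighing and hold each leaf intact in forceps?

Using up collection material would normally be my first worry, but the curator's allowance covers either method.

What gives me pause is putting something so friable in a jet aimed at the instrument. Dry material degrades when heated, and moving gas delivers the crumbs to surfaces that every later sample must pass. A caffeine-rich holly could leave flakes in the inlet, and I would then score the next species as positive. We might end up grouping species by the order in which I ran them.

So an intact leaf is no guarantee of cleanliness. Held bare, it can scorch and shed, and it needs containing as a powder would. I will take the 10 mg portions, and put each in the tip of a cone made by folding a 7 cm filter-paper disc in half twice. Clamped shut without glue or staples, with its tip fixed on the gas axis, the cone holds back solids and lets desorbed compounds out.

Because paper can weaken small peaks, I will first run a low-caffeine reference in triplicate, adjusting height and temperature until signal-to-noise consistently exceeds 3, without going above 400 °C. An empty cone will follow each strong positive.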